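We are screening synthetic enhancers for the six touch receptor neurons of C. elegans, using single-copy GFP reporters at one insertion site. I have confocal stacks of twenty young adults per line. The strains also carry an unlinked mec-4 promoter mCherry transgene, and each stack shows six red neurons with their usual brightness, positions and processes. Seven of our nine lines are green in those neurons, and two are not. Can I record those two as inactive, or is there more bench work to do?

A dark reporter says something about an enhancer only if the cells it was meant to label are present and retain their identity. Trouble arises when GFP is the sole means of seeing those cells, because losing them then looks just like enhancer silence. Such lines need an independent marker before they can be scored.

Your stacks already contain that marker. The mCherry comes from a separate transgene with its own promoter, and it shows normal touch neurons in the very worms that lack GFP. You can score them as usual without adding a stain.

Outline each neuron in the red channel and measure green intensity inside the outline. Compare it with local background, using a green line imaged at the same settings as your positive control. Provided the two lines remain at background, record them as inactive and write, "No GFP was detected in mCherry-positive touch receptor neurons in twenty young adults per line." Report seven active designs out of nine, and limit the conclusion to the stage you imaged.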